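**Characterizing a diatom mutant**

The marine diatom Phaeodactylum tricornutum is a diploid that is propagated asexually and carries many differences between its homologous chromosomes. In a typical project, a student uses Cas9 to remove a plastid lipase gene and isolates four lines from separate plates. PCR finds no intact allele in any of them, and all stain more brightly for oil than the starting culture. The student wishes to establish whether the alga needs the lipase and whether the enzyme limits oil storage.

Independent lines protect against accidents that happen once. They offer little protection against loss of heterozygosity (LOH), which editing can generate repeatedly and which a harmful deletion may select in every survivor. All four lines could be homozygous for thousands of variants that keep them alive or alter their oil content. Locus PCR overlooks this, as does read depth when two chromosome copies remain. There is too little evidence to predict which genes are affected, so each set of mutants needs the following check.

1. Write down how many attempts produced the lines. Poor recovery raises suspicion, but good recovery does not rule out LOH.
2. Obtain genome sequences for the culture actually transformed, every null, and control lines with single-allele or unrelated edits made by the same technique. Everything else depends on having this full set.
3. Select the sites heterozygous in the parent. For each line, divide alternate reads by total reads and display the values along each chromosome. A band near 0.5 that splits toward 0 and 1 marks LOH. Enlarge the region around the lipase gene to catch tracts shorter than a kilobase.
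4. In windows of about 500 bases, compute copy number as 2 × window depth / median nuclear depth. This distinguishes copy-neutral tracts from losses and exposes gains.
5. Line up tract boundaries and retained haplotypes. When controls are affected equally often, suspect the technique. When only nulls are affected, particularly with the same haplotype, suspect selection, allowing for chance among so few lines.

Nulls that keep the parent's heterozygosity and show nothing else suspicious justify calling the lipase dispensable under the conditions used. If every null has extensive LOH, only survival in that changed genome has been shown, and the extra oil cannot yet be assigned to the deletion.

To resolve viability, turn off a covering copy in a confirmed heterozygous background and sequence any survivors. To resolve function, measure oil in each null and its own complemented line. Restored oil levels show that the lipase matters there, but do not show that the original alga could live without it.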